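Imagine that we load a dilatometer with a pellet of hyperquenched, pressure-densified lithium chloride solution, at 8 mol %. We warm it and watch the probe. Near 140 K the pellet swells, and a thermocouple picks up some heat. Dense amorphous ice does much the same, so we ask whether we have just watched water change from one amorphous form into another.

A specialist would notice the salt content. Such a concentrated glass can swell and release heat here merely by relaxing. So put a pressure-annealed piece in a calorimeter, heat just past the exotherm, anneal near 128 K, cool and reheat. Two distinct glass transitions support polyamorphism. One large, shared transition, like concentrated brine's, suggests relaxation. Watch especially for the dense glass's lower transition, near 120 K, because a big reheating step proves nothing alone. Confirm with diffraction during warming. Laboratories report mixed results, so test your own preparation.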